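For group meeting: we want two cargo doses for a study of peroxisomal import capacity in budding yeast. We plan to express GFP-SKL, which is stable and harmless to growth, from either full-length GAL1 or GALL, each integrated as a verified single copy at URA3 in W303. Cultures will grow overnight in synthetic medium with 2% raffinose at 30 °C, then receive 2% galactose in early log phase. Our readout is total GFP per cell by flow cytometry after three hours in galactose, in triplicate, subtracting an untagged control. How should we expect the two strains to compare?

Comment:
We are comparing the native GAL1 promoter with a shortened derivative that has lost part of its upstream activating sequence. GALL still responds to galactose, but recruits Gal4 less effectively. With the same coding sequence, locus and copy number, we would expect less GFP from it, provided nothing in our conditions hides the difference.

Our first question is whether three hours gives proper induction in this background. Some S288C stocks induce sluggishly because their galactose permease is defective, but W303 has functional GAL2. Overnight raffinose relieves glucose repression, and 2% galactose is ample, so both populations should switch on promptly. We will be measuring before GFP reaches steady state, but a stable protein accumulates according to its synthesis rate, and both strains share the same maturation delay and growth dilution.

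W303 also usually carries ade2-1, which can cause a fluorescent pigment to accumulate when adenine runs short. That could obscure a faint reporter. However, we are working with early log cultures in synthetic medium, induced GALL should sit comfortably above background, and our untagged control accounts for the remaining autofluorescence.

Then we have the SKL tag to consider. Galactose does not expand peroxisomes as oleate does, so the higher dose could exceed import capacity and leave cargo in the cytosol. Would that flatten our comparison? It should not, because GFP folds and fluoresces in either compartment, and the cytometer collects light from the whole cell. Any difference in brightness between compartments is unlikely to cancel the promoter difference. Since the cargo is stable and harmless, we also have no reason to expect selective degradation or loss of the brightest cells.

We therefore expect both strains to be clearly induced, with GAL1 giving more GFP per cell than GALL, probably by severalfold. We are confident of the direction, less so of the exact ratio, and will run the comparison as planned.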